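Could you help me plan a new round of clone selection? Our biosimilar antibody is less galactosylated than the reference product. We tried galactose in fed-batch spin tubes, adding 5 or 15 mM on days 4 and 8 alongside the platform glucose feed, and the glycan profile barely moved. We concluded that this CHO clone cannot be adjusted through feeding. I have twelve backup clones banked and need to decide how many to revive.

Before reviving any, retest your current clone, because galactose boluses over full glucose can miss a usable response. From day 4, substitute galactose for 10, 21, 42 or 83% of the glucose mass in every sugar feed. Keep glucose-only controls, and reduce the fraction if glucose runs out. Success varies between labs, and dose or timing may matter as much as ratio, so also run matching galactose additions with full glucose. If a fraction approaches your target at acceptable titer, confirm it in pH-controlled bioreactors. You may not need another clone.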